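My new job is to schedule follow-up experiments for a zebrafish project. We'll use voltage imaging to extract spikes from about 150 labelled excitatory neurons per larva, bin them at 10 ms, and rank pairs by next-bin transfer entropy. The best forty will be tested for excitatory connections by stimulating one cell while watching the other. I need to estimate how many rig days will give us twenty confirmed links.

The booking rests on the hit rate, and that rests on a number which two different behaviours can increase. Pick the extremes of such a number and I also pick for the behaviour I don't care about. I remember this from learning tasks, where choosing the poorer option counts as exploration. Once rewards switch, people who merely cling to their old favourite look adventurous.

Transfer entropy similarly credits a neuron whether its spikes forecast activity or quiet. In simulated networks, anticorrelated pairs can fill much of the upper tail, even among excitatory cells, and are mostly unconnected. For fish that's only a suspicion, but if it holds I'll spend days on empty pairs and book too few.

Before reserving anything, I'll plot pilot scores against lagged correlation and count the negatives among the top forty. If there are hardly any, little changes. Otherwise I'll refill the list with positive pairs, without labelling the rejects inhibitory. Should the imaging resolve precise timing and differing delays, I'll first scan at about 1 ms and take each sign at the cross-correlation peak, so as not to lose real links. That combination needs a simulation check, being untested. I'll book from the confirmation rate of the revised list.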